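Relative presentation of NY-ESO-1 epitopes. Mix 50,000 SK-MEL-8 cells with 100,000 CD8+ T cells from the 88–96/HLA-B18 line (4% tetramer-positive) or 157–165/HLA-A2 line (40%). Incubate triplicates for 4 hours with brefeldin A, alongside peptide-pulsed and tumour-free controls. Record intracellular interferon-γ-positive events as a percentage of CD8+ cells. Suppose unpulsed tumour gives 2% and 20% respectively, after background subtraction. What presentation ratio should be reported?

I'm tempted to divide 2% by 20%, but what does this signal measure? It counts T cells that crossed an activation threshold, so it depends on how many could recognise the peptide in the first place. The B18 wells contain about 4,000 specific cells, of which 2,000 respond. The A2 wells contain about 40,000, of which 20,000 respond. That is 50% in each case. If there were no presentation difference at all, I could see exactly this tenfold gap from the composition of the lines.

Could the B18 line be less sensitive, making its epitope look poorly presented? After correcting for specific-cell frequency, I have no deficit left for that to explain. Sensitivity still matters for converting responses into peptide amounts, though. A line needing ten times more peptide would require correspondingly more presentation to reach the same response, and I have no titration to tell me whether that applies.

I also wonder whether 50% is a ceiling. If only half of each line's specific cells can make interferon-γ, both responses are saturated and could hide a large difference. The peptide-pulsed controls will show this, with values near 4% and 40% indicating room to spare, and values near 2% and 20% indicating saturation.

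I would report that about 50% of specific cells responded in each line, a normalised response ratio of 1:1, with no evidence of tenfold poorer presentation of 88–96. These data do not establish a ratio of displayed peptide. For that, I would need peptide titrations for both lines at matched specific-cell numbers, or quantitative mass spectrometry of eluted peptides.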